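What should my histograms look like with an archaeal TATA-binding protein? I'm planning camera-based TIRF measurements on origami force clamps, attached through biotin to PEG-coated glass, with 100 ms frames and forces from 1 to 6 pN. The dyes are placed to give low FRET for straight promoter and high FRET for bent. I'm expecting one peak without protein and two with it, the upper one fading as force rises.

Best answer: That forecast treats the structure holding your DNA as a bystander, and your only test of this has no protein in it. Two ingredients can each be innocent separately and still give a signal when combined, so a single clean peak beforehand doesn't limit you to two afterwards.

In solution burst measurements, TATA-binding protein plus origami gives a third population, near E = 0.4–0.5, that doesn't seem to reflect bending. Nobody knows why, so I can only suspect it for your protein on a surface. If it turns up, a two-peak fit may be pulled inward, and any of it assigned to the upper peak will make bending seem to fade too slowly with force.

To find out, immobilise the same labelled promoter as a plain biotinylated duplex, and image it with and without protein, matching buffer, concentrations, frame time and trace selection. That should give you the real peak positions. Also cut the spring in one clamp to remove tension. Extra density that is missing from the duplex, but constant on origami down to zero force, should get its own fixed-area Gaussian and stay out of the bent fraction. If the duplex has it too, leave the area unfixed and investigate, starting with switching within a frame.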